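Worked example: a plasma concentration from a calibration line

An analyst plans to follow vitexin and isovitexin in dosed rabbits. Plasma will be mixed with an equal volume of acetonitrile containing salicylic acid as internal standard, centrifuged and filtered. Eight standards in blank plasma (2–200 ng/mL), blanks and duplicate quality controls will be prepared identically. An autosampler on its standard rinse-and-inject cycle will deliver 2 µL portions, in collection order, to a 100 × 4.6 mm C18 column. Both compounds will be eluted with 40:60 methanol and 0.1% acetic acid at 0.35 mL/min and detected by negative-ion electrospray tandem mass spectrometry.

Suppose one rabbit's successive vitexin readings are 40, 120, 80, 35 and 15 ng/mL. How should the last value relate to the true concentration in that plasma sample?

A calibration line transfers to unknowns when they behave like the material used to build it. Here both are plasma, precipitated and filtered identically, so extraction losses and ion suppression should largely cancel. One difference is that dosed plasma contains varying proportions of vitexin and isovitexin, isomers with shared fragments. They ordinarily separate on C18 in acidified aqueous methanol, however, so mutual interference is unlikely and would be apparent in the standards' chromatograms.

Injection in collection order also raises the possibility of carryover into the falling tail. The last sample follows one of only 35 ng/mL, so inflating it by even 10% would require about 4% carryover. A rinsed autosampler handling these fairly polar glycosides should transfer roughly 0.1% or less, adding around 0.04 ng/mL. Residue from the earlier 120 ng/mL sample would have undergone several rinses and should matter even less.

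The last reading lies well within the calibrated range, at 7.5 times the lowest standard. It should therefore reflect a true concentration of about 15 ng/mL, within ordinary assay error of roughly 15%, with no correction needed.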